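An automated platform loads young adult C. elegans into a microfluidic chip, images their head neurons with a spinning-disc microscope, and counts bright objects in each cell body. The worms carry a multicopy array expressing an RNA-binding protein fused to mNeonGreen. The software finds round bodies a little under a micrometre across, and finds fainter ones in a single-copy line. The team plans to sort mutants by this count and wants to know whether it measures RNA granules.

First run worms expressing mNeonGreen alone through the chip, matching the fusion's promoter, expression level, neurons and age. The reason follows from how the count arises.

The software detects any local concentration of fluorophore, so its count combines structures formed by the RNA-binding protein with those formed by the tag. Although monomeric in vitro, mNeonGreen can make largely immobile foci about 0.8 µm wide in neuronal cell bodies. These weaken but persist at single copy, and moving the tag leaves the same fluorophore in place. Neither change separates the two sources, so proceed as follows.

1. Compare focus size and frequency between the tag-only and fusion lines in unsaturated images.

2. Rebuild the fusion with monomeric EYFP, which stays diffuse even when overexpressed. Confirm A206K, since ordinary EYFP forms some foci, and avoid mCherry, which also aggregates. Compare at similar expression, ideally single copy or endogenous, so that only the tag differs. Include mEYFP alone.

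3. Photobleach foci and diffuse regions in about ten animals per condition. Start with 200 ms at full power and record for 45 seconds, adjusting until diffuse signal clearly bleaches and recovers. Correct for background and imaging losses, then calculate recovery as (final − postbleach)/(prebleach − postbleach). Expect overexpressed mNeonGreen foci to regain only about a third. Poor recovery suggests aggregates, although genuine stable structures can behave similarly.

4. Test for lysosomal accumulation with a marker. Acid quenches EYFP, so foci visible with it are unlikely to be lysosomes.

5. Accept granules that survive the swap at near-native expression, are absent from the matching tag-only control, and agree with a granule marker or antibody. Until then, call them possible tag aggregates and postpone sorting.

The evidence is thin and concerns unfused tags in young adult head neurons. Your fusion may form real granules, and these controls let you check.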